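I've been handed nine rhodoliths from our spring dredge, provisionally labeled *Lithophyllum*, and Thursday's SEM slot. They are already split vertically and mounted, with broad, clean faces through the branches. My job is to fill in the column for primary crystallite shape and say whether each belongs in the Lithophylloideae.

Those broad faces will be nearly all perithallus. Its primary crystallites often look ragged or granular, so I could misclassify a plant that makes perfectly good plates. The epithallus is usually no better. I need hypothallus.

These nodules may have no basal layer left, so I'll spend my first hour at low magnification hunting for buried conceptacles. Prostrate cells growing across a roof near the pore canal are secondary hypothallus.

There I'll zoom in where two filaments meet and read the outermost layer, parallel to the membrane, ignoring radial rods and the lumen lining. I want face-on rhomboids, about 0.3–0.4 µm wide, in several cells. My spreadsheet needs a tissue column too. Failing any hypothallus, I'll try epithallial and meristem side walls, where grains alone mean "undetermined."

Plates plus radial secondary rods would support the subfamily, without giving me a species. The evidence for this tissue preference is slim and other labs' results vary, so I'll first check both hypothallus and perithallus in a sequenced voucher.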